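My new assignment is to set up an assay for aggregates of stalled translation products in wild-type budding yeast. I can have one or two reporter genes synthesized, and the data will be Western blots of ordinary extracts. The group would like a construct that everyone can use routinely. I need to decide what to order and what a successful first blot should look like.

Removing lysines should get me CAT tails, but aggregates aren't assured: lysine-free GFP stalled at rare arginine codons shows none in plain extracts. My better bet is lysine-free Protein A ZZ on a ribozyme-cleaved message, whose aggregate-like smear has limited support, from gels alone. Since the reason for the difference is unknown, I'll order the entire arrangement: three HA tags, ZZ, hammerhead ribozyme and in-frame GFP, with no intervening stop. I'll share it only after gently cleared extracts give a smear near the wells that is lost on deleting RQC2.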